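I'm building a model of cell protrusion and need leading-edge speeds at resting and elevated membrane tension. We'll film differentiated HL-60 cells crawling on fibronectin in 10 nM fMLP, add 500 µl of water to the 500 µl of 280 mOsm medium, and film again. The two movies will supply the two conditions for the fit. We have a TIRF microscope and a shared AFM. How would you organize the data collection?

Establish your high-tension condition before filming. Your dilution gives 140 mOsm, where adherent, stimulated HL-60 cells stay polarized without detectably higher tether force, so you could be fitting a tension difference that isn't there. At 70 mOsm, force rises and polarity is lost. Labs disagree on this response, so pull tethers from your own cells before, just after and five minutes after adding 500 or 1,500 µl of water, with fMLP held constant and an isotonic control. If 140 raises force, use it. If only 70 does, test doses between them and film at the mildest that works.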